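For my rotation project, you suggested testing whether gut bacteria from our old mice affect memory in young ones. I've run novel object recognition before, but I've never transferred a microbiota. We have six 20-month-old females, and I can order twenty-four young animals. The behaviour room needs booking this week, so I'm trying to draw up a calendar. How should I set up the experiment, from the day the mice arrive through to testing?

Plan on eight weeks from arrival, and book the behaviour room for week 8, with week 9 as a reserve. Order females aged eight weeks, keeping four as young donors and giving ten old flora and ten young flora. The young-flora group controls for antibiotics and gavage.

- In week 1, let the mice acclimatise and randomise recipients into pairs. Cagemates share microbes, so your five cages per group are the real replicates.
- In week 2, give ampicillin (1 g/l), neomycin (1 g/l) and vancomycin (0.5 g/l) in the water, weighing daily. Skip metronidazole, which discourages drinking and can be neurotoxic.
- In week 3, give two days of plain water in clean cages, then gavage on three consecutive days.
- In weeks 4 to 6, gavage twice weekly while the community settles.
- In week 7, stop dosing and handle the mice daily, so gavage stress doesn't cloud testing.
- In week 8, run an open field to check movement and anxiety, then habituation, training and a 24-hour recognition test, scored blind.

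For each dose, mash fresh pellets at about 100 mg/ml in pre-reduced PBS with 0.05% cysteine, let the debris settle, and give 150 µl within 20 minutes, since oxygen kills many gut bacteria. Pooling donors by age is simplest, but tests only one pool of each. Assigning one donor to each cage takes more tubes and supports a broader conclusion, so I'd do that, with two control cages sharing a young donor. Freeze backup slurry in 15% glycerol at minus 80°C early on, as you could lose an old donor.

Save pellets from donors, and from recipients before antibiotics, after antibiotics and before testing, changing gloves between cages throughout. Use 16S qPCR to confirm depletion and sequencing to confirm transfer, since load recovers even without engraftment. Gavage from one colony into another can fail despite antibiotics, so pilot your old donors' flora in a few of the supplier's mice for four weeks if time and numbers allow. Otherwise, sequence in week 5, while you can still move the booking.

Before ordering, check that your animal protocol covers these procedures and arrange gavage training. Also book a few days around week 2 to test the donors, since you'll want to know that your task detects an age deficit.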